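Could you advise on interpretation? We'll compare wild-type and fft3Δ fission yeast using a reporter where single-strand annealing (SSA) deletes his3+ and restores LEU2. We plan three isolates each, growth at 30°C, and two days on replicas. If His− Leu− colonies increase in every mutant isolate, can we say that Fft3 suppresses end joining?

That claim rests on one visible consequence being absent, and a process can occur without producing the sign chosen for it. In worms expressing APOE4, counting dead egg-laying neurons misses damage, because the neurons persist with misshapen axons.

Your chosen sign is growth without leucine. An fft3Δ colony can carry the SSA product and still fail that test, for reasons unknown. All three isolates could thus understate SSA and agree on a false rise in end joining.

Leave double negatives unassigned until you've sequenced junctions from 10–20 per strain, recovered from nonselective plates. Then run qPCR time courses across the break site and the rebuilt junction. Normal SSA junctions with late product, allowing for slower cutting, would support delayed SSA without implying more end joining.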